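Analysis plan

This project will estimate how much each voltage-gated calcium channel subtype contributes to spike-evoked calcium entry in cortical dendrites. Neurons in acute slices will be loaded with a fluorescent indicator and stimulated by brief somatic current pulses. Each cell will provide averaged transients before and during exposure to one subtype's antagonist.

Because antagonists can reshape spikes, we will measure voltage at the imaging site for each, accepting 1 − drug/control as a share only for selective block with unchanged spikes. In mouse layer-5 proximal apical dendrites, ML218 plus NNC 55-0396 lowers spikes, probably exaggerating T-type influx, while N-type block broadens them through lost BK potassium current, increasing calcium. Published findings vary, so we will verify both effects ourselves. Shrinkage will leave a share unresolved. Early broadening or increased calcium will prompt retesting with BK already blocked by 1 μM iberiotoxin, using 1 − both/iberiotoxin.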